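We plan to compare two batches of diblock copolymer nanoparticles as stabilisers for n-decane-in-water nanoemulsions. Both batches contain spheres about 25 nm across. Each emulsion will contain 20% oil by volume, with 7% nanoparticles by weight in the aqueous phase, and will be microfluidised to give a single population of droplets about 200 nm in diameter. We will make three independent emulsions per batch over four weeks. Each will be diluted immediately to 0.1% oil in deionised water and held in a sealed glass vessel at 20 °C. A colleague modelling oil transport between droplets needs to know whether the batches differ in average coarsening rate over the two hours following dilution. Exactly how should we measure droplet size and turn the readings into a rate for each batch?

Dynamic light scattering is the natural choice, provided that the measurement itself does not change the droplets.

Dilution could dissolve oil, but 0.1% decane is 1 mL/L × 0.73 g/mL = 730 mg/L, against a solubility of roughly 0.05 mg/L, so that loss is negligible. Sealed glass limits evaporation and avoids uptake by plastic. Droplets this small barely cream in two hours, and neither liquid appreciably absorbs the laser light.

Free nanoparticles could lower the apparent size, but 25 nm spheres scatter far less than 200 nm droplets. Adsorbed particles are generally held too strongly for dilution to strip them. Multiple scattering is possible at this concentration, but backscatter detection near the wall minimises it.

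I would therefore use backscatter light scattering, with a nearly full, stoppered glass cuvette as the holding vessel. Dilute with water already at 20 °C, start the clock, and measure that same sample every five minutes for two hours with fixed settings. Record the z-average diameter and polydispersity index, keeping the interval from microfluidisation to first reading constant.

Halve each diameter, cube it, and fit radius cubed against time with a free intercept. The slope, in nm³/s, is that emulsion's apparent coarsening rate. Diffusion-limited ripening predicts a straight line; if the plots curve, use the change in radius cubed divided by elapsed time for all six. Tell your colleague that these are intensity-weighted hydrodynamic radii, including the particle coat, and that growth alone does not prove ripening.

Make one emulsion from each batch on each of three days, alternating their order, so that drift over the four weeks affects both. Report each batch's mean and standard deviation, and the mean paired difference with its 95% confidence interval, counting emulsions as the replicates.

I expect measurable growth and am fairly confident this will reveal a substantial batch difference, although three pairs could miss a small one.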